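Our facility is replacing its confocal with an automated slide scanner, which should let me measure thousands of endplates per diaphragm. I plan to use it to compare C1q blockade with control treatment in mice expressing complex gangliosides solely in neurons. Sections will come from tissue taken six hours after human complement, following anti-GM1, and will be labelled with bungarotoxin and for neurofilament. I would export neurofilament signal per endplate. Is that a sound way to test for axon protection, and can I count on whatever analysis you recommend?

Use the scanner to collect images, then score the terminals by shape. In your model, neurofilament frequently fragments but stays stained over the endplate at six hours. Signal software can miss the benefit of C1q blockade completely, and changing the instrument doesn't change what is in the tissue.

1. Make sure the scans resolve individual branches and aren't saturated.
2. Settle the criteria before looking at groups. Normal terminals have distinct, continuous branches. Fragmented or absent staining is abnormal, no matter how bright.
3. Choose endplates from the bungarotoxin channel only. At least 100 per mouse is manageable, though it hasn't been shown to be the best number.
4. Classify them blind to treatment.
5. Divide normal terminals by all terminals scored and multiply by 100 for each mouse. Compare these values, treating mice as replicates.
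6. Check that antibody exposure is similar, and read the result with complement deposition and breathing.

Is it sure to work? No, it isn't guaranteed, but it does detect protection in this strain, in diaphragm sections at six hours. It is subjective, so the fixed criteria and blinding matter. Other times, doses and neurofilament antibodies are unsettled, and the failure of signal is known for just one software method. The likeliest explanation is that fragments carry enough signal to register as intact. A real loss obscured by staining variability, thresholds or small groups is still possible, and the advice holds in both cases.

If you want to rely on the scanner's software, stain and scan injured and uninjured muscle together. Label terminals blind as normal, fragmented or absent, then run the software on that same set. Frequent fragmentation in uninjured muscle means your preparation or criteria need attention first. The comparison shows whether damage is being missed, though it cannot tell you why. Adopt the software only if it clearly distinguishes both fragmented and absent terminals from normal ones. Otherwise, report percentage normal from blind scoring.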